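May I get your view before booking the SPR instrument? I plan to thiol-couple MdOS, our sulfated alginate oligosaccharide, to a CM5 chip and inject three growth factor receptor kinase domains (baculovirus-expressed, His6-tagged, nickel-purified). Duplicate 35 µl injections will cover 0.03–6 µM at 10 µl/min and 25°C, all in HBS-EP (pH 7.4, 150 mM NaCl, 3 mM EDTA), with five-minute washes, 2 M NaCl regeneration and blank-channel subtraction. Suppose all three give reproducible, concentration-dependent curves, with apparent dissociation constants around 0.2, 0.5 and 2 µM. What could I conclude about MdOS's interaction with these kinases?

Since all three proteins carry a His6 tag, it is worth asking whether the tag could be what binds a sulfated sugar. That would need appreciable positive charge, but histidine side chains have a pKa near 6 to 6.5, so at pH 7.4 the whole tag carries roughly half a charge or less. A polyanion can raise that somewhat, but hardly enough for micromolar or tighter binding in 150 mM salt. The 3 mM EDTA also suppresses bridging by residual nickel, and the tenfold spread among identically tagged proteins fits a contribution from the domains themselves. The tag is an unlikely explanation, and I wouldn't delay the run to remove it.

General attraction to the chip is largely handled by subtracting the blank carboxymethyl dextran channel. Basic patches on the kinases may well favour the more highly charged MdOS, but that would be real binding to MdOS. You would only need a comparison with another sulfated oligosaccharide if you wanted to claim recognition of its particular structure.

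The exact constants deserve a little more caution. Each injection lasts 3.5 minutes, so low concentrations may not reach equilibrium, and transport or rebinding can affect curves at 10 µl/min on a dense surface. Your top concentration also gives only about 75% occupancy for the 2 µM interaction. These effects could shift the estimates, but wouldn't create binding. Keep the coupling density low and check for plateaus before using a steady-state fit.

I would book the instrument. Those results would support direct binding of immobilised MdOS to all three kinase domains at physiological pH and salt, with apparent affinities in the submicromolar to low micromolar range and about a tenfold difference between strongest and weakest. The binding site, any inhibition of activity and access to these intracellular domains in living cells would be separate questions.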